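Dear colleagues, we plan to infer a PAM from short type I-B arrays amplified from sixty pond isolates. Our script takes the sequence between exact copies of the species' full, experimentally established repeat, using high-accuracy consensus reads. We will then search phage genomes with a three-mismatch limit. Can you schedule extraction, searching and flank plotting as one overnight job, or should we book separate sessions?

Reply: Read errors might ordinarily use up your mismatch allowance, but accurate consensus reads take care of that.

Short arrays also bring to mind boundaries guessed from too few examples. A finder that builds its own consensus can truncate it, probably because of degenerate outer copies. Repeat bases then remain on all the spacers, spoiling matches and shifting flanks away from the PAM.

That requires the repeat to be estimated from the array, and your script estimates nothing. It removes an independently established, complete repeat from both sides, so no remnant can stay attached. We'll book one overnight run, excluding CRISPR arrays from the targets, removing redundant hits and plotting ten bases on each side.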